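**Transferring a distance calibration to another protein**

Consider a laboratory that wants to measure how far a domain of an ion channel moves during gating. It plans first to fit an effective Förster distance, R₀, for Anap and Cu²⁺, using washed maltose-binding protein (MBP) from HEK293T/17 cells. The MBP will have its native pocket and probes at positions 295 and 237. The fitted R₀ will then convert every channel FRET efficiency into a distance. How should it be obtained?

Most people would insert the sugar-free efficiency E and the open crystal distance r into R₀ = r[E/(1 − E)]^(1/6). Yet labeled MBP from these cells can read closed, and ignore maltose, after extensive washing and ion exchange. The inserted distance would then be about 8 Å too long, inflating R₀ and, in the same proportion, every channel distance and movement derived from it.

The standard's state must therefore be established before the fit. Measure quenching with and without saturating maltose, correcting with MBP that lacks the acceptor site. Convert to distances with r = R₀(1/E − 1)^(1/6), using an R₀ calculated independently from spectra. Maltose should strengthen quenching and shorten this pair by about 8 Å, or a little less. A preparation that does so can be used unchanged.

If the protein remains at the closed distance, replace it with the W340A pocket mutant, which switches reliably. Pair the mutant's sugar-free efficiency with the open structure and its efficiency in 10 mM maltose with the closed structure. Fit R₀ to those two points, and carry that value to the channel.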